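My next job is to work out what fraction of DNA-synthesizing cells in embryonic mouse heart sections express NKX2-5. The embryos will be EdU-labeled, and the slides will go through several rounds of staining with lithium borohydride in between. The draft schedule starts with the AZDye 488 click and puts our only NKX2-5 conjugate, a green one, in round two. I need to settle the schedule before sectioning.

That would put two nuclear signals in one channel, with my answer resting on the first being erased. In paraffin sections of mouse intestine it is not erased, as this EdU label is bright even after a second borohydride treatment. I don't know that heart behaves alike, but if it does, dividing cells without NKX2-5 could join my positive count.

I could find out on a spare section carrying clicked EdU and a Cy3 antibody. I would image, bleach, and look at the same field again before restaining, under both rounds' settings. Any Cy3 left would mean trying again with fresh borohydride. I could reuse green only if the EdU nuclei blended into their neighbors under the NKX2-5 settings.

Swapping the rounds is easier, and the click is known to work after borohydride in embryonic mouse heart. So I will image NKX2-5 first, bleach at 1 mg/mL for 15 minutes, and make certain those nuclei have gone dark. Then I will click EdU and give all remaining markers other colors.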